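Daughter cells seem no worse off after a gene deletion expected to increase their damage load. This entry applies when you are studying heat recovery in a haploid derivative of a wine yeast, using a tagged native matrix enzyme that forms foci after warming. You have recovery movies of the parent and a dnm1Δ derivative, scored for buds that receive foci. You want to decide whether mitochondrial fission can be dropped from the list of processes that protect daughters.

Such data can arise because deleting DNM1 changes mitochondrial shape as well as stopping fission. Continued fusion creates nets, which concentrate matrix aggregates and can hold them in the mother, cancelling or reversing the expected defect. Expressing inheritance per unit of mitochondrial volume leaves this bias in place.

To resolve it, delete FZO1 in the dnm1Δ strain and compare this tubular double mutant with the parent. Separately, delete MGM1 in dnm1Δ to probe residual clustering through the matrix, which is thought to be discontinuous in that combination. Confirm shape and lack of fission by imaging about every ten seconds, including after warming.

Follow cells with several foci for at least 90 minutes. Record clustering and bud inheritance, matching starting counts. If the doubles cluster more slowly and transmit more, keep remodeling on your list, bearing in mind that both lack fusion and that Mgm1 also shapes cristae.

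Support comes from one model protein in one background. Check whether your enzyme's foci actually favor nets in the existing dnm1Δ strain.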